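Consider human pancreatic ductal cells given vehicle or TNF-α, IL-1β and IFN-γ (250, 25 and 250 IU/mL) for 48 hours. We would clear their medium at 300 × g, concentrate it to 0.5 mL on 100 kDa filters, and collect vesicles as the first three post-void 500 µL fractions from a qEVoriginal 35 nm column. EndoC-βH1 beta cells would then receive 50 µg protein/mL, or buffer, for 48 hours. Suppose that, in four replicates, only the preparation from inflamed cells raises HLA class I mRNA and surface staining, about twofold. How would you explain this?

Your added cytokines need following first, since IFN-γ alone induces HLA class I. At roughly 17 to 50 kDa, they should largely pass the filter, although some will be retained. The column then separates them well, because free proteins elute after your early fractions. If the concentrate held roughly 125 to 1,000 IU of IFN-γ and, as a rough allowance, 0.1% eluted early, your 1.5 mL pool would contain about 0.1 to 0.7 IU/mL before dosing. That is probably too little for a sustained doubling unless you reconcentrate it substantially, so free carryover is an unlikely main cause.

Cytokine bound to vesicles would survive both steps and could contribute. That would still be delivery by vesicles, but it limits any claim that the active cargo was made by the ductal cells.

The vesicles could also deposit their own HLA protein on beta cells. However, that would not raise the mRNA, and delivered transcripts are unlikely to be plentiful enough to double an existing cellular pool. Both readouts rising favours induction.

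I would explain your result as inflamed ductal cells releasing vesicle-associated signals that make beta cells increase their own HLA class I expression, probably through interferon-type signalling. The inactive vehicle preparation argues against a general effect of vesicle dose. Cytokine-containing medium processed without cells would confirm the clearance estimate, and IFN-γ neutralisation would help distinguish surface-bound cytokine from other cargo.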